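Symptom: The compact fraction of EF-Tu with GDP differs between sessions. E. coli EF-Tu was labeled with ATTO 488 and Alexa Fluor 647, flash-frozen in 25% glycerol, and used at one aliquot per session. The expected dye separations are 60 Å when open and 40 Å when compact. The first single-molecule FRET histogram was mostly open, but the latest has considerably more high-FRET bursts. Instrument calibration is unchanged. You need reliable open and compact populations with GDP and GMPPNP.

Likely cause: Labeled EF-Tu can gain a population at E = 0.9–1 on freezing and thawing, even in glycerol. This is unpredictable, so your good first aliquot does not validate the others, and averaging sessions would retain the bias.

Main remedy: Measure freshly labeled protein that has never been frozen.

1. Label a small batch shortly before each session, ideally from recently purified protein. Keep the working portion dark on ice, measure it promptly, and freeze only a backup.

2. Predict the real peaks with E = 1/[1 + (R/R₀)⁶]. With R₀ = 53 Å, your distances give about 0.32 and 0.84, so the artifact can blend into the compact peak. An artifactual fraction f raises a true compact fraction p to f + (1 − f)p.

3. Before every measurement, incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C. Dilute to 50–100 pM in buffer containing 1 mM nucleotide and 0.1 mg/mL BSA. Measuring immediately after GDP addition also raises the compact fraction, possibly through contaminating GTP.

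4. Record replicate never-frozen references with GDP and GMPPNP. The largely open GDP sample reveals false high FRET best.

5. Run the GDP control first in every session and on every thawed aliquot. Select doubly labeled molecules and compare the fraction above 0.9 with the reference. If the increase exceeds the variation among fresh replicates, label new protein. Cutting out those bursts would remove real compact molecules too.

6. Confirm that GMPPNP still shifts the population toward compact. Reproduce the result in at least three measurements from two purifications.

Limits: This is a practical observation for one protein and dye pair. Its cause, frequency and size are not established, nor is protection by added nucleotide. Shelf life on ice is also unknown, so let the controls tell you when to relabel.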